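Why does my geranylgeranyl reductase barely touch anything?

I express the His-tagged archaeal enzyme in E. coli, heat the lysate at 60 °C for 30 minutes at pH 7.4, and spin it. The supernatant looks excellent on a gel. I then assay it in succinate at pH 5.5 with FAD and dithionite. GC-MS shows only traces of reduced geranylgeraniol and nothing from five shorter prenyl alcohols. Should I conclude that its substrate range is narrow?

Not yet, because your enzyme may be leaving solution. Heat-enriched preparations of this reductase can largely precipitate at pH 5.5, and your gel was run on material that had never met acid. Switch to unheated affinity purification, even though you do not need the purity.

Bind clarified lysate to cobalt resin and wash with neutral buffer. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, since acidic elution lowers recovery. Acidify only on mixing the reactions, using 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Start with 65 mM fresh dithionite, verify the final pH and incubate for 80 minutes at 37 °C.

The evidence is only qualitative and the mechanism is unknown, so check for yourself. Hold both old and new preparations under those conditions, spin them, and compare pellets and supernatants by SDS-PAGE. Once the new enzyme stays soluble and reduces geranylgeraniol, retest the shorter alcohols.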